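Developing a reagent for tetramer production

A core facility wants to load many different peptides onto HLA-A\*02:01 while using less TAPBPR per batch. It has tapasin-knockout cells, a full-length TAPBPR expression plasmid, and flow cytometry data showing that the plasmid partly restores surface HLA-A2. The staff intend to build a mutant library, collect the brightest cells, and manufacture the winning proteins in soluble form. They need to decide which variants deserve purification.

Build the library in a chimera that joins the TAPBPR luminal domain to the HLA-G transmembrane domain, and choose production candidates from that selection. A loading reagent must act on folded MHC-I, and this construct, which travels to the cell surface, makes rescue depend on that interaction.

The existing plasmid selects for a broader property. Its product resides mainly in the ER and Golgi and is thought to assist incompletely folded MHC-I. Even TN6, an interface mutant that has lost binding to folded molecules, rescues well in this form. Bright cells may thus yield proteins that perform poorly in a tube.

Begin by qualifying the assay. Express wild type and TN6 with each anchor, include empty vector, and convert fluorescence to relative rescue within each format:

Relative rescue = (mutant − vector)/(wild type − vector).

Expect a high value for native TN6 and almost zero for chimeric TN6. Persistent rescue by the latter means that the sort cannot be treated as a selection for editing. The contrast rests on overexpression in a single cell line, so it needs this local check.

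Next, mutagenize the interface, including residues near the MHC-I α2 helix, and sort for high surface HLA-A2. Sort a native-format library for comparison. Favor positions that tolerate mutation and substitutions that enrich more strongly in the chimera. Measure both total and surface TAPBPR for individual candidates, because an active ectodomain can still fail to rescue in cells.

Finally, purify the best ectodomains, including combinations of promising substitutions. Monitor fluorescent peptide loading by polarization, with a moderately stable placeholder that seldom exchanges unaided. Fit one exponential per TAPBPR concentration, plot apparent rate against concentration, and advance the variants with the steepest slopes.

Extending the selection to other allotypes requires fresh controls. HLA-A\*01:01, for example, is not rescued even by the wild-type chimera.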